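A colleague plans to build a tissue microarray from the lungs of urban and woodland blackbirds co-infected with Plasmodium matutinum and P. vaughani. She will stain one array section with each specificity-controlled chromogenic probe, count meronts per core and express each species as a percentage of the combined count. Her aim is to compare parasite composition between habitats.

The plan needs two more slides, both stained with a genus probe. These species probes can leave some meronts unlabelled in co-infected blackbird tissue, and arranging that tissue in an array does nothing to recover them. Her percentages could suggest a habitat difference that reflects only what was detected.

She should cut the genus sections directly before and after the species pair and stain all four together. Across several matched regions per bird, she should compare the species sum, A + B, with the mean genus count, G. Agreement in one bird cannot vouch for another, and cores with few meronts are inconclusive.

Well-populated specimens that agree can keep her percentages. For a consistent deficit larger than the genus slides' variation, she should record 1 − (A + B)/G as unassigned and place the first species between A/G and 1 − B/G. The deficit does not identify its own cause.

These limits follow if the species probes are specific and genus detection is nearly complete, though they remain a first attempt whose value in tissue needs confirming. I recommend adding the slides and carrying both limits into the habitat comparison.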